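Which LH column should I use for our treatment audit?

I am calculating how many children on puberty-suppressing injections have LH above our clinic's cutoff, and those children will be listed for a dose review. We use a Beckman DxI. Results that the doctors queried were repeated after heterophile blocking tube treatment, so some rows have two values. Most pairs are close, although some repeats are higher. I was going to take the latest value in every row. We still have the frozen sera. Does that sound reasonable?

Please don't substitute the repeats. These tubes can falsely elevate DxI LH, which could put adequately treated children on your list. Typically most specimens hardly change, while an appreciable minority come back two to about forty times higher. The same treated sera stay stable on Roche Cobas. Your close pairs therefore cannot vouch for the others, and a blanket adjustment won't work.

Here is how to resolve those rows before counting.

1. Look for anti-mouse reagents in the package insert. Beckman's particles carry goat anti-mouse complexes, which are suspected of reacting with the mouse antibodies in the blocker. Your first move should be to send the queried sera to another platform.
2. Test each serum with and without treatment on both instruments. Add several sera known to be free of interference, as the effect is too sporadic for one control.
3. Divide each treated result by its untreated partner and graph the ratios logarithmically. Give their median and range, plus the shares at or above 2 and at or below 0.5. Apply a Wilcoxon signed-rank test, but inspect the extremes whatever its p-value.
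4. Obtain a coefficient of variation from replicates, ideally near your cutoff. Mark changes exceeding about 2.8 times that figure.
5. Work out the normal offset between instruments from untreated sera, so that you don't mistake it for interference or transfer your cutoff blindly.
6. Check every marked pair against the other instrument. This is the crucial step. An increase on the DxI alone implicates the tube and must never count as corrected LH or failed suppression. A decrease that brings the platforms together suggests the original had real interference.
7. Follow up any unexplained disagreement in untreated serum, regardless of the blocking outcome. The manufacturer can advise on blockers for reactivity against goat antibodies or alkaline phosphatase.

Use the untreated values that hold up, and list unresolved children separately. The evidence comes from few settings and may not apply to every blocker, so rely on your own paired results for the frequency.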